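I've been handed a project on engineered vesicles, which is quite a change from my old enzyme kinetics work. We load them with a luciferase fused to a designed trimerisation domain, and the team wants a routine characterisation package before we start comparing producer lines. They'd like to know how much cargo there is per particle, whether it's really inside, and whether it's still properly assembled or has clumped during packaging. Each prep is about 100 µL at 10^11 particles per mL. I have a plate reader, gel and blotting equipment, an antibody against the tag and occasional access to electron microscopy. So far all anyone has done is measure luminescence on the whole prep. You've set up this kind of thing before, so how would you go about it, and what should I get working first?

Get protease protection working first, since free luciferase could account for much of your signal. Compare untreated vesicles, proteinase K (about 100 µg/mL, 30 minutes, 37°C), and protease plus 0.1% Triton. Stop with PMSF, equalise detergent, then read luminescence and blot. Enclosed cargo disappears only with detergent. Confirm that free fusion protein gets digested, as some luciferases resist.

For loading, calibrate against purified fusion protein and divide protected copies by particle count, giving an average. Luminescence should need under 1 µL per well, and blots about 10 µL per lane.

For assembly, run gently lysed vesicles on blue native PAGE beside purified trimer and, ideally, a monomeric mutant. Smearing, signal in the well or low activity per blotted protein suggests clumping. Since detergent can alter assemblies, also try cross-linking unlysed vesicles in PBS (titrate from 0.005% glutaraldehyde, 15 minutes, 37°C), then Tris quenching, SDS-PAGE and blotting. Include monomer-loaded vesicles, because even soluble cargo can smear after cross-linking.

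Save electron microscopy for occasional checks of vesicle integrity.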